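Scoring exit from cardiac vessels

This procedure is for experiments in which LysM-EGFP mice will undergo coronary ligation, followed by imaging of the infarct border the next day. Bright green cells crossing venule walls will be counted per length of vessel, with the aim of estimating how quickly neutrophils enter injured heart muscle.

The brightness gap between neutrophils and monocytes is not fixed, for it closes in LysM-EGFP spleens during established systemic listeriosis. Infarcted hearts therefore need their own check.

1. Collect cardiac leukocytes from about three uninjured and three day-old infarcted hearts, to match your conditions.
2. Identify subsets using only viability, CD11b, Ly6C and Ly6G (1A8), so EGFP cannot bias the assignment.
3. Compare their EGFP at unchanged settings, avoiding saturation because it conceals differences.
4. If both groups show distinct peaks, confirm a threshold by imaging and count neutrophils. If not, score the crossings as myelomonocytic.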